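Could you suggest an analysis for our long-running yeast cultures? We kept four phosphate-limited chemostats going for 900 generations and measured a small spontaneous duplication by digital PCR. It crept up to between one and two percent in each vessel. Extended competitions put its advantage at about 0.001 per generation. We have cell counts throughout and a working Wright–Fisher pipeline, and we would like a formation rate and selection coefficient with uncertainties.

Your existing pipeline is suitable. Wright–Fisher becomes misleading for chemostat data under strong selection, around s = 0.1, where it recovers s but inflates the formation rate severalfold. Your advantage is a hundred times smaller. In that range it performs comparably to an explicit chemostat model, so I would proceed normally.

1. Set the effective population size using your steady-state counts and working volume. Convert sampling times to generations of length ln(2)/D, where D is the dilution rate.

2. Include the ancestor, the duplication and a class of other beneficial mutants. In each generation, apply mutation, weight frequencies by fitness and sample the next population. Add measurement noise that reflects your digital PCR, since it matters at such low frequencies.

3. Choose broad log-uniform priors for the rate and s, extending well to either side of 0.001 for s. Train a neural posterior estimator, ideally a spline flow, on 10,000–100,000 simulations. Repeat with a separate batch to make sure the answer holds.

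4. Fit the four vessels one at a time. Simulate from each posterior and overlay the resulting curves on your measurements, looking for systematic departures.

5. Change the assumed rate and effect of other beneficial mutations and refit. Over 900 generations, their sweeps could move your duplication more than its own advantage does, so give this check the most attention.

6. Inspect the joint posterior. A slow rise can reflect either repeated formation or slight selection, and the trajectories may constrain s only loosely. Compare that range with your competitions, which provide an independent check on s alone.

7. Report the rate and credible interval as fitted, without a correction factor. State the population size and competitor assumptions alongside them, and describe the rate as inferred from a model.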